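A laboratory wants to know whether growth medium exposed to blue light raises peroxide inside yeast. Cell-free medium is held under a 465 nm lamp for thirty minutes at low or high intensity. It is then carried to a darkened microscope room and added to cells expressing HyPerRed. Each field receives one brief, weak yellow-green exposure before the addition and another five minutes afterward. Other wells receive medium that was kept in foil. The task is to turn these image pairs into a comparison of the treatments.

Start from what sets a cell's brightness. After background subtraction, fluorescence can be written as F(t) = A × B(t) × S(t). Here A reflects the amount of sensor and the optics, B is the fraction of sensor still unbleached, and S is the brightening due to oxidation. Both B and S are defined as 1 at baseline.

Dividing by the first image removes A, leaving f(t) = F(t)/F(before) = B(t) × S(t).

When strong blue light falls on the cells for minutes, B keeps shrinking while S cannot exceed about 2. Raw fluorescence can then stay briefly flat and decline even as peroxide rises. In that case, B has to be measured with the peroxide-insensitive C199S variant at each intensity and time, and divided out.

Here the lamp shone only on cell-free medium. The sensor receives just two weak imaging exposures, whichever lamp setting was used. B therefore stays essentially at 1, so f(t) ≈ S(t). Ordinary baseline normalization is the right analysis, and no bleaching correction is needed.

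1. Outline the cells in both images and subtract the local background from each image.
2. Take each cell's median fluorescence before and after the addition.
3. Calculate f = F(after)/F(before) for every cell.
4. Plot mean f with its uncertainty for the foil, low-intensity and high-intensity media.
5. Compare each illuminated medium with the foil medium, which accounts for the effect of the addition itself. Use a Mann–Whitney test if the values are skewed, and repeat with independent batches of medium.
6. Add peroxide directly to a spare well to confirm that the sensor responds.

Read the results in the usual direction. If illuminated medium raises intracellular peroxide, f will exceed the foil value, and more peroxide will give a larger f until the sensor approaches its roughly twofold ceiling. These values describe relative changes and are not concentrations.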